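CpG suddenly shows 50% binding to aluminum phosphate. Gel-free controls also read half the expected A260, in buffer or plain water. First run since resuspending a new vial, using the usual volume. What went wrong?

Your new CpG stock is most likely at half the concentration you think it is. The same shortfall appears without gel, even in water, so calculating against the nominal input creates the apparent 50% binding. Against the gel-free control, binding is about zero, as expected for aluminum phosphate.

First compare the new vial's label and certificate with the old one. It may simply contain half as much, or state the amount in different units. If the amounts match, the oligo may not have fully dissolved, or some dry material may have been in the cap. Spin the vial, warm it at 37 °C for 10 minutes, vortex, and read a fresh dilution in water.

If A260 rises, dissolution was the problem. If it stays low, read an old aliquot alongside it. A normal result there confirms that the new vial is short, whereas two low readings point to the dilution, pipette or path length setting.

Relabel the stock with its measured concentration, using the supplier's extinction coefficient, and ask for a replacement if the shortfall is unexplained. Remake any formulations that received half the intended dose. For future vials, spin before opening, resuspend in less than the final volume, and top up after checking A260.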